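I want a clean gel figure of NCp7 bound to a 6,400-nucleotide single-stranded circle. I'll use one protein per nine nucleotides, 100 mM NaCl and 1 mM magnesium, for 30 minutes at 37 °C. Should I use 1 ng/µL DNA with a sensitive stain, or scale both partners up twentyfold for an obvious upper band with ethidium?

You are changing the concentration of something that can link segments either within a chain or between chains. Sparse chains mostly fold up individually, whereas crowded ones meet and stick, even at an identical mixing ratio.

Here NCp7 gathers each circle into a small particle, and scaling up helps those particles fuse. You would risk presenting aggregates as your complex, while dismissing the dilute reaction for having no upper band.

Choose 1 ng/µL, and look below the free DNA: under these conditions the bound circle is compact enough to outrun it. That is about 3 µM nucleotides, so use 0.33 µM protein, flanked by lower and higher doses and a protein-free lane. Run a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, and stain afterwards. If it smears, dilute both partners together, which should favour the fast band.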